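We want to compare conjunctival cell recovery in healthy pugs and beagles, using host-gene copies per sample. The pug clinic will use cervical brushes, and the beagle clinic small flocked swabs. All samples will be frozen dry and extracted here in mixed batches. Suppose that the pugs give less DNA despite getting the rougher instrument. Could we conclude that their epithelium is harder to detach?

Extraction batch effects are the obvious objection, but mixing the batches answers it.

The weak point is "despite", which assumes that you know the direction of a method's bias from how aggressive it feels. Recovery also depends on reaching the surface, retaining what comes off and releasing it for analysis. The aggressive method may therefore be the poorer one overall.

Since each breed has its own device, any shortfall from the brush would be credited to pug biology. That is a real possibility: from the healthy eyes of cats, cervical brushes bring back roughly a fifth of the DNA that flocked swabs do, probably through poorer fit and poorer handling of sparse material. Whether dogs follow suit needs checking, but you cannot treat the brush as an advantage.

Send both clinics the same small flocked swab, with the same instructions for site and strokes. Exclude inflamed eyes, whose inflammatory cells add DNA. If you must keep both devices, use both on every dog, assign eyes at random, and compare breeds within each device. The within-dog Ct differences should reveal any device effect. Even then, describe a breed difference as one in recovered DNA, because this measurement doesn't isolate detachment.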